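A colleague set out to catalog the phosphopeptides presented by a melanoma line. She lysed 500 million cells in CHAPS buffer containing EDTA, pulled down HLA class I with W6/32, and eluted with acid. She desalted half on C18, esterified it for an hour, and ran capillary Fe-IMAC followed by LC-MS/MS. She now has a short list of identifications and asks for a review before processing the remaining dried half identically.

Clean the remaining half on a hydrophilic interaction (HILIC) tip instead of C18. Hydrophilic peptides can pass straight through C18, while detergent and polymers elute with the retained peptides and suppress their ionization. Her short list may therefore understate what the cells present.

She should first remove DNA, which can plug the IMAC capillary. Treat the dried material with 5 U Benzonase in 100 µL of 20 mM Tris (pH 8) containing 2 mM MgCl₂ for an hour at 37 °C. Such late digestion can leave histones, so future lysates should receive 100 U/mL Benzonase and 2 mM MgCl₂, allowing for the magnesium that EDTA sequesters. Spike in phosphopeptide standards and dry.

To build the tip, spin 10 µL of polyhydroxyethyl aspartamide resin (12–20 µm, 200 Å) onto glass fiber at 350 × g. The binding solvent is 90% acetonitrile with 20 mM ammonium formate, pH 3. Pass through 100 µL each of 0.5% formic acid, binding solvent, 200 mM ammonium formate and water, then binding solvent twice more.

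Take up the sample in 10 µL of 200 mM ammonium formate before adding 90 µL acetonitrile. Load, wash with 100 µL binding solvent, and collect two 100 µL elutions in 50% acetonitrile/0.2% acetic acid. Unbuffered formic acid would release retained proteins. Screen an aliquot for polymers, β2-microglobulin and peptide abundance.

Dry the rest, then twice again from methanol. In a fume hood, give it two 15-minute treatments with 80 µL anhydrous 3 M methanolic HCl, drying after each. Conversion is nearly complete, and her hour-long reaction invites side products. Redissolve in 50 µL of 1:1:1 methanol/acetonitrile/0.01% acetic acid, apply to Fe-NTA at 0.5 µL/min, and search with +14.0157 Da on Asp, Glu and C-termini.

The gain for phosphopeptides specifically is not established, so she should verify recovery and esterification with her standards.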